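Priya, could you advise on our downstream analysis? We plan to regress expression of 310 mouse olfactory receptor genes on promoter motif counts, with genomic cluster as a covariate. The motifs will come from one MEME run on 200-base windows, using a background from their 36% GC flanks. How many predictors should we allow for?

Your regression can only assess what an earlier filter lets in, and that filter measures novelty against the sample's own surroundings. Such filters selectively remove true signals that look like those surroundings. With AT-rich flanks, the modestly enriched homeodomain sites are likely never to become a predictor, and any contribution they make would be left in the residuals or credited to a correlated motif.

Don't fix the number yet. An all-promoter mouse background finds AT-rich motifs that the matched one overlooks, so do the same search under each and merge the results. Then screen out products of base composition with three tests, adjusted for the number of candidates: counts against dinucleotide-preserving shuffles, proximal against adjacent upstream counts, and conservation of sites against other promoter bases. Allow one predictor for each distinct motif that passes, plus any that fails the window comparison but shows a sharp positional peak.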